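A crab's hormone-storing organ yields little of one hormone at the molt, so it seems to have released its supply. But that hormone sits in small regions that are easily lost in dissection, especially when the molt makes the organ fragile. Incomplete recovery can pass for release.

Likewise, a gentle spin to clear debris from ground-up worms also pellets membrane-bound proteins. If more pellets in a mutant, its protein looks depleted although the total hasn't fallen. In both cases, preparation removes some of the very thing being measured.

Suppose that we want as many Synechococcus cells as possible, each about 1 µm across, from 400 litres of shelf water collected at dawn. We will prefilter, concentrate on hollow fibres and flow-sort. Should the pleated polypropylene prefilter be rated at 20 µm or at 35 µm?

This plan also discards material before collection, and the target can leave with it.

| Case | Step | Hidden loss |
|---|---|---|
| Crab | Dissection | Hormone-rich tissue |
| Worm | Clearing spin | Pelleted protein |
| Seawater | Prefiltration | Cells, probably caught among fibres |

The finer cartridge therefore risks a smaller harvest. Unlike a pellet, its catch is awkward to retrieve, so measure the loss by difference.

Choose 35 µm. Analogy can't supply that number: it comes from limited experience with these cells. Even when pleated, a 20 µm cartridge can lose about a third, whereas the coarser one recovers over 90%, as a 5 µm track-etched membrane does. Before buying in bulk, run diluted culture through the whole rig with each, calculate recovered cells over input cells, and require a result near the membrane's. Let the sorter remove the extra plankton.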